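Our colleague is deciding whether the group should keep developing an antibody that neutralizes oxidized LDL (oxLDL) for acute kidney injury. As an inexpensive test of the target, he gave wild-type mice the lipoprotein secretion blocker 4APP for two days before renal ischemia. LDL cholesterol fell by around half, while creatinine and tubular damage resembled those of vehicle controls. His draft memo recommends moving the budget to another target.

Review: The recommendation depends on the kidneys having seen less oxLDL, which cholesterol cannot establish. After 4APP, the remaining LDL can become almost twice as oxidized. Multiplying relative concentration by relative oxidation then gives about 0.5 × 2, or 100% of vehicle exposure. Equal injury would be expected even if the target were excellent.

Hold the budget decision until exposure is known. Repeat the dosing and draw plasma into EDTA plus antioxidants. Measure oxLDL with an E06 immunoassay, and apolipoprotein B alongside it, loading equal volumes and including native and oxidized LDL standards. Fix the required decrease per mL beforehand from assay precision and the spread among controls. This check matters because the offset rests on little evidence and may differ after ischemia.

If oxLDL is unchanged, the target has not been tested. Try mice lacking the oxidase Nox2, giving each genotype its own vehicle group because the deletion may itself alter injury. Persistent damage counts against the antibody program only once oxLDL has demonstrably and substantially fallen.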